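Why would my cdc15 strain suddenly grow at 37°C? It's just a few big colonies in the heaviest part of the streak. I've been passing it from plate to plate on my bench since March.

Those colonies are most likely revertants or suppressors. A few big colonies where you put the most cells is just what rare mutants look like, and months of passaging gives them time to arise and spread, especially if a warm bench puts the cdc15 cells at a slight disadvantage. Since the rest of the streak didn't grow, your incubator is probably fine and most of the population is still temperature sensitive.

The other real possibility is contamination with another yeast. You can check by patching a big colony onto plates that test your strain's markers and mating type. A mismatch means a contaminant, while a match suggests a revertant or suppressor. Either way, the fix is to go back to the freezer stock and retest it.

If there's no frozen stock, you can very likely rescue the strain:

- Streak for single colonies on YPD at 23 to 25°C from your oldest viable plate that hasn't been at 37°C.
- Patch six to eight colonies thinly onto two plates, one for 25°C and one for 37°C, with wild type on both. After two or three days, keep isolates that grew only at 25°C.
- Confirm their markers, then shift a log-phase culture to 37°C for about three hours. Around 90% or more should arrest with large buds, with two separated DNA masses if you stain with DAPI.
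- Freeze two good isolates in 15% glycerol at -80°C.

If none arrests cleanly, request the strain again. A rescued isolate may also have picked up unrelated mutations since March, so replace or backcross it before any important work.

From then on, streak from the freezer every few weeks, keep the working plate at 4°C and start cultures from single colonies. Even a good stock can throw the odd colony from a heavy streak at 37°C, and cells that rare won't affect an arrest lasting a few hours.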